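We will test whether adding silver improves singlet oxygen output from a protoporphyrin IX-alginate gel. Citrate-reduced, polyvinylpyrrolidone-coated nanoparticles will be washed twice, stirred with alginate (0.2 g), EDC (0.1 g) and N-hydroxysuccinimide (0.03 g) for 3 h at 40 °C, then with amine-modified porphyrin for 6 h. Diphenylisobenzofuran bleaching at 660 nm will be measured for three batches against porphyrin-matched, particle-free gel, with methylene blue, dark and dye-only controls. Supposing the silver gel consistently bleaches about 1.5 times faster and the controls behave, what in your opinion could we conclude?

My first thought is whether the particles survive nine hours of coupling. EDC usually brings chloride, which can etch silver or encourage aggregation. However, 40 °C is mild, and both polyvinylpyrrolidone and alginate stabilise the particles, so I would expect modest change in ordinary citrate-reduced silver. More importantly, the measurement is made on the finished gel. Reshaping would affect my explanation of the gain without erasing it, and a spectrum of that gel would show what is present.

I also wonder whether silver bleaches the probe itself. It would have to contribute half as much as the porphyrin does. The dark control excludes an appreciable unilluminated reaction, and roughly spherical silver absorbs mainly near 400 to 450 nm, so direct photochemistry or heating under 660 nm light seems unlikely to supply that much. A porphyrin-free silver gel would confirm this.

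I would conclude that adding silver improves this gel's apparent singlet oxygen output about 1.5-fold under these conditions, taking 660 nm as the illumination wavelength and following the probe near 410 nm. I would not claim a higher quantum yield or a plasmonic mechanism, since scattering or better porphyrin dispersion could also increase output.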